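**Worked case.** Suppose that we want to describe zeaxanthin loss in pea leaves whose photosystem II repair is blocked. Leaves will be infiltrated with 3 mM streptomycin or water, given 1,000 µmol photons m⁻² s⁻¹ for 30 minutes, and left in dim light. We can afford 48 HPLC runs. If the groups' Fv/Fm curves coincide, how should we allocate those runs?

Infiltration injury is the obvious concern, but both groups undergo it. The weak point is letting one normal reading vouch for everything near a blocker's target. Coupled processes can change while that reading holds steady. Capsaicin, used to silence nerves, also suppresses nitric oxide in blood vessels, yet the standard relaxation test passes because other signals compensate.

Here Fv/Fm is the reassuring test. Trusting it, we might analyse only controls, or pool the groups, and underestimate zeaxanthin retention in treated leaves.

Streptomycin slows epoxidation even with matching Fv/Fm and a nuclear-encoded epoxidase, possibly as a consequence of blocked repair. Therefore split the runs equally between treatments. Sampling before exposure, at its end, and after one and four hours allows six replicates each. Check against pilot variance that six can resolve about ten percentage points of de-epoxidation state, and otherwise sacrifice the one-hour sample for more replicates.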